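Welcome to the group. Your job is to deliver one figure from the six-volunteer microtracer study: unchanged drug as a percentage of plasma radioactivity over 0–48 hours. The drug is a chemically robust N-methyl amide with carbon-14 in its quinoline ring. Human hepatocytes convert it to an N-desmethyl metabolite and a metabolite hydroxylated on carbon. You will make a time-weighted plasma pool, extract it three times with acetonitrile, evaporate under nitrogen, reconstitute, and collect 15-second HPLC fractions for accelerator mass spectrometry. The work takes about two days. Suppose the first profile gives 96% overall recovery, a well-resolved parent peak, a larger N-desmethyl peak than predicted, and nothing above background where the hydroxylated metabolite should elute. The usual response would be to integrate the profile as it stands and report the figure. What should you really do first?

The missing metabolite and the enlarged N-desmethyl peak could be connected. If the hydroxylated carbon is the N-methyl carbon, the metabolite is an N-hydroxymethyl amide, which can lose formaldehyde to give the N-desmethyl compound during two days of handling. That is only a possibility, since the position is unspecified and hepatocytes often mispredict circulating proportions.

Even complete conversion, however, would leave the requested figure unchanged. The label is in the quinoline ring, so the departing formaldehyde carries none, and radioactivity merely moves between two metabolite peaks. Neither the parent nor the total changes. Stabilizing the samples and repeating the profile would matter for reporting individual metabolites, which is not the task.

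An error requires label to enter or leave the parent peak, or to escape the accounting. Chemical demethylation of a robust amide during acetonitrile extraction and evaporation is implausible, and neither known metabolite has a credible route back to parent under those conditions. The hydroxylated metabolite could in principle hide beneath the parent, but it should be more polar, and the parent peak is well resolved, so nothing points to that. Fifteen-second fractions are adequate for summing such a peak.

Recovery limits the remaining error. If parent were, for illustration, 40% of the recovered label, its share of plasma radioactivity would lie between 38.4% and 42.4%, according to whether none or all of the missing 4% was parent. That uncertainty would loom larger for a very small parent peak, but repeated extraction gives little reason to suspect selective loss of a stable drug. The time-weighted pool already provides the appropriate ratio of exposures over 0–48 hours.

Nothing additional needs doing first. Integrate the profile as it stands and report unchanged drug as a percentage of plasma radioactivity, with the 96% recovery stated alongside. Confidence in that figure is high, whatever the explanation for the metabolite pattern.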